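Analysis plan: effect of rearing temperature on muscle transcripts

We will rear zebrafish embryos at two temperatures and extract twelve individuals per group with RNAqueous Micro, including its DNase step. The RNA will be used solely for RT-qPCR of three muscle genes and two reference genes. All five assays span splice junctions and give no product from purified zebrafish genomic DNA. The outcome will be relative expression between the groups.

Extraction will proceed as described. Genomic DNA does survive this kit's DNase in single-embryo preparations, which matters when an assay can amplify it. Our five assays cannot, so we will add no further digest or repeat assay and will keep the kit.

For each embryo, we will subtract the mean reference Cq from each target Cq to obtain ΔCq. We will compare groups on that scale, treating embryos as replicates, and report fold changes as 2^(−ΔΔCq) with confidence intervals, where ΔΔCq is the difference between group means.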